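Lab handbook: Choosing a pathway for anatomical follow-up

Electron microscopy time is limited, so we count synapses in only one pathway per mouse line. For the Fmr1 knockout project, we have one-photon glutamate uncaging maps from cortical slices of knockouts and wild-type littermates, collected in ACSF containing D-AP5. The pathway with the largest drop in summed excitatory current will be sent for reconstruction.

Fast inhibition was intact during these maps. Uncaging fires parvalbumin (PV) interneurons early, apparently preventing neighboring excitatory spikes, so altered inhibition could mimic lost synapses.

1. Express halorhodopsin in PV cells of both genotypes, because GABA-A blockers cause epileptiform activity.
2. Remap with and without 593 nm light, from 7 ms before until 60 ms after each flash, to expose suppressed inputs.
3. Compute silenced-to-control ratios by layer and genotype, because the bias is uneven and only thinly characterized.
4. Choose a pathway whose deficit survives silencing, since one that disappears points toward inhibition.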